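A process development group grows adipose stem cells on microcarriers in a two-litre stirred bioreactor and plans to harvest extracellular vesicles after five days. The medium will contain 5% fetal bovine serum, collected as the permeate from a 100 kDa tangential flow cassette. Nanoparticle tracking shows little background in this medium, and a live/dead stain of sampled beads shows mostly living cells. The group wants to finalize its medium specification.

**1. What should the group specify?** It should specify serum cleared with 10% polyethylene glycol (PEG) 6000 in place of the permeate. A 100 kDa membrane retains growth-supporting proteins along with vesicles, whether it sits in a cassette or a spin tube. Most of the protein can be lost, leaving cells that multiply poorly and supply fewer vesicles. Raising the permeate to 10% is not a dependable remedy. PEG takes out a similar share of particles while sparing about half the protein.

**2. How is enough serum prepared for one run?** Make a sterile 50% w/v PEG 6000 stock. For a final percentage c, the stock volume is the serum volume × c/(50 − c), so bringing 100 mL of serum to 10% takes 25 mL. Mix, hold overnight at 4°C, and centrifuge at 1,500 × g for 30 minutes. Discard the pellet and sterile-filter the supernatant. Use 100 mL of it in a total of two litres of medium, which then contains the equivalent of 4% original serum and at most 0.5% PEG.

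Measure particles and protein before and after treating each lot, correcting for dilution. Divide the percentage of particles removed by the percentage of protein lost, expecting a value near two. If too many particles remain, try 10–16% PEG and adopt the lowest level that suffices, since higher levels cost more protein.

**3. What must be verified before the specification is signed?** Proliferation matters most, because a live/dead stain scores a stalled cell as healthy. The recipe has a narrow evidence base, so count cells over all five days in small microcarrier cultures, with 4% untreated serum as the reference. Next, process conditioned and cell-free media identically. The difference between their particle counts estimates yield, and the ratio indicates purity. Any potency assay needs both the cell-free preparation and a PEG-only control, as the influence of leftover PEG on vesicles has not been established.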